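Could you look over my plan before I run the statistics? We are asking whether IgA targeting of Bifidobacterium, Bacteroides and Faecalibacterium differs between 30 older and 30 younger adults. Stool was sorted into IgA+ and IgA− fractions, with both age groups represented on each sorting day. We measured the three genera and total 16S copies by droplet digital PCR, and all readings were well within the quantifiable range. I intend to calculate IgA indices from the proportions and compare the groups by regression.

Your plan is sound. An extra covariate is worth having when these indices come from sequencing libraries and a person's two fractions received very different numbers of reads, because that gap can affect the index even after rarefaction. Your proportions come from digital PCR, with every target quantified in both fractions. There are no read depths to be unequal, so you can proceed as intended.

Divide each genus's copies by the total 16S copies in the same fraction to obtain pos and neg. The index is −(log pos − log neg) / (log pos + log neg), and with no zeros you need no pseudocount.

For each genus, fit index ~ age group + sorting day + sex, then control the false discovery rate across the three tests. Get confidence intervals by resampling participants, as the index tends to be far from normal. It also varies with a genus's overall abundance, which may change with age, so confirm that log2(pos/neg) leads to the same conclusion. Report each age difference with its interval.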